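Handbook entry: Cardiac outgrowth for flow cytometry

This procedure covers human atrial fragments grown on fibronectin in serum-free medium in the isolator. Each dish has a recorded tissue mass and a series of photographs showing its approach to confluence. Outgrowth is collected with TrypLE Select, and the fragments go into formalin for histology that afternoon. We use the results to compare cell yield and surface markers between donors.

Use the standard harvest without additions. When explants remain in serum-free culture for further collections, TrypLE can leave the dish too poorly adhesive for new outgrowth, probably through loss of fibronectin, and the coating should be renewed. Here the tissue is fixed on the day of harvest, so nothing has to grow on that surface again.

1. Remove the medium and rinse with calcium- and magnesium-free saline, because removing these ions helps loosen cell attachments.
2. Add 1× TrypLE Select at 37°C until the outgrowth lifts, for up to about seven or eight minutes. Stopping promptly limits unnecessary enzyme exposure.
3. Dilute and collect the suspension gently, so that the fragments stay out of the cytometry sample.
4. Count viable cells and divide by the starting tissue mass, which allows specimens of different sizes to be compared.
5. Fix the fragments and discard the dish. The counts can be used as they stand, because all the outgrowth formed before any enzyme touched the coating.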